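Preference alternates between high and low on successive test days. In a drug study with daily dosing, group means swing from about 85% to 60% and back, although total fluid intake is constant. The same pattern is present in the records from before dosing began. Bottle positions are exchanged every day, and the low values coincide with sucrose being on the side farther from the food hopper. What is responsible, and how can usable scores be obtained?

This is a side bias. The mice favour the bottle near the food, and the daily swap turns that into an oscillation. It predates dosing, so the drug is not the cause.

Score each mouse over consecutive two-day blocks containing both positions, dividing total sucrose solution intake by total fluid intake. Expect about 72%. Treat baseline data identically, drop unpaired days, and check whether the gap between sides changes with treatment.

In future, place both spouts equally far from the food, or put food on the floor, and start half of each group with sucrose on each side. If daily scores are needed, swap bottles halfway through each test's drinking period. Should the bias persist, a slightly stronger sucrose solution usually reduces it, at some cost in sensitivity.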